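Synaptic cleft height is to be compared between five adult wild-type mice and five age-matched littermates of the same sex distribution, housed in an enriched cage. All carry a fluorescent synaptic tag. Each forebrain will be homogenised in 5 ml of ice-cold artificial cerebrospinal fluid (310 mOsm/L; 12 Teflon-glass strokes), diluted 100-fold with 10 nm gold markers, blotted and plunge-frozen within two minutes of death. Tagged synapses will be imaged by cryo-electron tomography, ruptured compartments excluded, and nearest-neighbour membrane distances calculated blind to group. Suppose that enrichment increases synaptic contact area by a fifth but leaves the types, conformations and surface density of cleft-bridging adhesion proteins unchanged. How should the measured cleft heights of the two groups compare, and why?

Cleft height is set mainly by the length and conformation of the proteins spanning it. With a fifth more area at the same surface density, you have a fifth more bridges, each holding the membranes the same distance apart. The contact becomes about 10% wider, with no reason to become taller.

Homogenising and blotting could stretch or compress the cleft, so absolute heights might differ somewhat from those in intact tissue. To create a group difference, though, the distortion would have to depend on contact size. Bridge number grows with area, so resistance per unit area is unchanged. Your buffer is roughly isotonic, and provided it contains the usual calcium, dilution won't strip calcium-dependent adhesions. Excluding ruptured compartments also removes the worst damage.

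The rim of a cleft can have a different spacing from its centre, but the rim's share of the area falls by only about 9%. If, roughly, a fifth of the measurements came from a rim 5 nm wider, the mean would shift by about 0.1 nm, against a cleft of roughly 20–30 nm.

You should expect essentially the same cleft heights in both groups, because enrichment has added more contact of the same molecular construction.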